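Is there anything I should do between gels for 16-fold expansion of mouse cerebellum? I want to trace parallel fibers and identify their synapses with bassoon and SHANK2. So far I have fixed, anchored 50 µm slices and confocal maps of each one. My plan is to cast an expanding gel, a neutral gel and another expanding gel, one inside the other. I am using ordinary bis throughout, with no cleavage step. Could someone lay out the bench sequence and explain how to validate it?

Yes, you should quench each of the first two gels before casting into it. Some bis reacts at just one end, leaving a vinyl group hanging from the network. No amount of washing removes it. If you simply add the next gel, its chains can bond to those groups, and the connected networks may swell less or less evenly. Radicals supplied without monomer use the groups up beforehand.

1. Make the first acrylamide/acrylate gel with about 0.075% bis. Denature the tissue and expand it roughly fourfold in water.
2. Transfer it to **0.2% ammonium persulfate and 0.2% TEMED in pure water, with no monomer**. Shake gently at 37 °C for 2.5 hours.
3. Give it a 30-minute water wash at 37 °C and another at room temperature. Carried-over initiator could make your next solution set too soon.
4. Apply your antibodies, then swell the gel in water again.
5. Polymerize uncharged acrylamide gel throughout the sample. Without this support, expect to lose about half the width in the next, ionic solution.
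6. **Repeat steps 2 and 3**, since the support has vinyl groups of its own. Make sure your fluorophores tolerate this.
7. Soak in the second swellable mixture, polymerize it and expand in water.

Track landmarks throughout. Your overall factor is the enlargement remaining when the last gel sets multiplied by the swelling afterward. If the sample contracts during the soak, examine the stabilizing gel. If it barely swells at the end, suspect linked networks, too much bis or bad sodium acrylate. Try quenching before lowering bis, which can leave gels unstable.

Quenching is reported to improve fidelity, but its separate effect is unclear, and some uncleaved protocols reach your target without it. Run a neighboring slice unquenched, register both to their confocal maps, and compare scale, warping and fiber continuity. As a further check, bassoon and SHANK2 should be around 150 nm apart after correction by your measured factor.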